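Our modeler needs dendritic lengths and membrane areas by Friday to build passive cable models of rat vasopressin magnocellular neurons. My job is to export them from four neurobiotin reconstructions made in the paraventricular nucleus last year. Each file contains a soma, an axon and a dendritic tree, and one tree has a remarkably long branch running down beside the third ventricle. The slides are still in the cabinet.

Before exporting anything, I need to know how those branches became dendrites. If the tracer found one axon and labeled the remainder by default, my totals may include axonal membrane. These neurons can send out several axon-like processes, and descending beside the ventricle is one route they take.

I will return to the slides, check every somatic and proximal dendritic origin through focus at 100×, and trace each process completely. Anything arcing past the fornix toward the median eminence is a main axon, even if I already have one, and its branches are collaterals. An independent process also leaves the dendritic total if it runs far without tapering, contains vGluT2, or branches profusely into fine beaded strings. Where a fiber stops at a myelinated tract, I will look along and beyond the tract, recording any continuation as inferred.

Beading alone settles nothing, so short beaded offshoots get a separate label, and the modeler gets areas with and without them. The evidence for extra axons is sparse and mostly light-microscopic, so I will write "axon-like" and judge each cell individually.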